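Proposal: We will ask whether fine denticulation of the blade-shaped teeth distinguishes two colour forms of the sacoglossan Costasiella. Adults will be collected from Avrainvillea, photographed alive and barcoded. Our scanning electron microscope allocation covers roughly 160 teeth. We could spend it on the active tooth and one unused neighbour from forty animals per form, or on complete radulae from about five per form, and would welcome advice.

Review: The first design buys its large sample by assuming that the repeated parts of an individual are interchangeable. Where they are not, differences within individuals get recorded as differences between them. Adding individuals doesn't repair this, because each is still classified from a fragment.

Here, slugs with the same mixture of teeth could be labelled smooth or denticulate according to which pair lay at the working position, and some that make denticles would be said to lack them. In the related Elysia, one radula can bear both edges, with denticles on a descending tooth although the active tooth is smooth. That rests on little material and is unexplained, so for Costasiella it is only a suspicion.

I recommend the second design, which checks it directly. Expose both limbs in side view and image the full edge of each accessible, fully formed tooth, tilting before scoring it smooth. Record positions from the active tooth, mark obscured or broken edges unscorable, and give denticulate over scorable counts by animal and limb. Should mixed radulae appear, report them as a finding, and require support from the barcodes and other anatomy before separating the forms.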